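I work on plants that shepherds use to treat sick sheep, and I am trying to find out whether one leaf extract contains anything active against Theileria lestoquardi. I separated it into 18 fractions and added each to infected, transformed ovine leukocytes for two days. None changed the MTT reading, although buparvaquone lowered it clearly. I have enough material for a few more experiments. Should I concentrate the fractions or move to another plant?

Use the remaining material to look at the schizonts first, at your present concentrations. MTT mainly reflects the sheep cells. In cattle Theileria lines, a compound can reduce the parasite about as well as buparvaquone without slowing host growth for days. That evidence is narrow and may not extend to your species or fractions, but it means activity is still undetermined. Concentrating until MTT falls could just lead you to something cytotoxic.

Treat cells with every fraction for 48 hours, beside matched solvent and 50 ng/mL buparvaquone. Stain with DAPI and a parasite marker that you have checked in T. lestoquardi, and inspect unstained treated cells for plant fluorescence. Count leukocytes, then parasite nuclei in at least 50 cells per condition, in three experiments.

Express activity as 1 − (treated nuclei per cell / solvent nuclei per cell). Keep any fraction that lowers parasite counts by more than three solvent standard deviations, even if the leukocytes thrive. If they decline too, check toxicity on uninfected ovine cells. Confirm promising fractions at greater dilution in another infected line, and let parasite counts guide further purification.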